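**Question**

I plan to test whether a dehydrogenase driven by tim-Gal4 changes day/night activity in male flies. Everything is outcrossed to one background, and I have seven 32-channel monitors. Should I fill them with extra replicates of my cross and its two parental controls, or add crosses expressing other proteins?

**Best answer**

Your three genotypes compare a whole product with no product, which lets generic effects pass as specific ones. In malaria parasites, a candidate gene-activating domain can likewise get credit for expression that its DNA-binding partner drives alone.

Here the hidden contributor is probably the burden of making protein, and replication would only make a false dehydrogenase effect more convincing.

Add the crosses. With tim-Gal4, even unrelated proteins can move activity between day and night, leaving period and rhythm strength normal, and neither parent can show that. Use UAS-lacZ and UAS-luciferase, matched for background and copy number. Three crosses, three UAS-only lines and the driver fill your seven monitors. Run them simultaneously, and claim specificity only if the dehydrogenase differs from both other proteins and its parents.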